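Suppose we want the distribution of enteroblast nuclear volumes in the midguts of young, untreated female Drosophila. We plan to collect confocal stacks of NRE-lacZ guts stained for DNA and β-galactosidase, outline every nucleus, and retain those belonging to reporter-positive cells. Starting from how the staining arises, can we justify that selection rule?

Enteroblasts receive strong Notch signalling, activate NRE-lacZ and accumulate β-galactosidase. Stem cells stay blank, although they can express Notch targets weakly. In a normal midgut, it follows that positivity identifies enteroblasts, while negativity cannot establish that Notch is off.

That gap matters when blank cells are used to infer pathway silence. Here, the stain only selects enteroblasts for measurement, so leaving stem cells blank gives exactly the exclusion required. Keep the rule, and calculate each retained nucleus's volume as its voxel count multiplied by the volume of one voxel.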